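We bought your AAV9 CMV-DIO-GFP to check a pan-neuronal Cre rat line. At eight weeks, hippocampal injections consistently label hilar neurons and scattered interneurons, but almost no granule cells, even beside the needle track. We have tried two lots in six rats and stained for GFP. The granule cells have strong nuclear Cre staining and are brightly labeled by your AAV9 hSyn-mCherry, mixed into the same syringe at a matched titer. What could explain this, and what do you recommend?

The likeliest explanation is the CMV promoter, which can be weak or become silenced in some neurons, including dentate granule cells. Your hSyn-mCherry shows that AAV9 reaches and transduces those cells, and their nuclear Cre argues against a gap in the driver. Two lots and GFP staining make a bad batch or poor detection unlikely.

I recommend switching to AAV9 hSyn-DIO-GFP, since that promoter already works in your granule cells. Keep the same titer, coordinates and mCherry co-injection, and examine two or three rats at three to four weeks. Include a Cre-negative littermate, because DIO vectors can leak at high doses. CAG or EF1a DIO vectors are reasonable alternatives, and CAG is more useful if you also want to detect unwanted Cre activity in glia.

The less likely possibility is that Cre is present but recombines poorly in these cells. If hSyn-DIO-GFP also fails, test for the inverted cassette by PCR on microdissected granule cell layer, bearing in mind that hilar contamination can give a positive, or cross to a Cre reporter rat for a cellular readout. For now, I would not score the granule cells as lacking Cre activity.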